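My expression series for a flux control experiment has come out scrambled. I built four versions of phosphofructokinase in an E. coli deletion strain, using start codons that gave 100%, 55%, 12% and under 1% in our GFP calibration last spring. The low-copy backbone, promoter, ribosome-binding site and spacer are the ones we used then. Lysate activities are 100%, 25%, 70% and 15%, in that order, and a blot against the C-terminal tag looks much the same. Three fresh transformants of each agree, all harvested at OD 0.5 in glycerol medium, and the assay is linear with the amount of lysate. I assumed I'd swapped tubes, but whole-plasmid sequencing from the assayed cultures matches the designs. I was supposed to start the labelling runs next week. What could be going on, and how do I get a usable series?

Most likely the GFP calibration hasn't transferred. Start codon strengths can shift severalfold and change rank between genes, even with identical upstream sequences and even for GTG and TTG. One likely reason is that the start codon and roughly the first 30 to 50 coding bases can fold with the ribosome-binding site, so changing one base may make or break a hairpin. Your sequencing and replicates exclude swaps, and the blot shows that the difference lies in protein amount.

The other serious candidate is a second, in-frame start near the intended one. That could explain 15% from a codon that was nearly dead in GFP, and a slightly shorter or longer product could retain activity and look identical on your blot. Alone, it explains the 70% less well, so both effects may be operating. Residual PfkB activity wouldn't explain tagged protein.

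Today, fold all four transcripts from the transcription start to about 50 bases into the gene, and run them through an RBS calculator. Look for nearby in-frame ATG, GTG or TTG codons with a plausible Shine-Dalgarno sequence, including any your edits created. To test for a downstream start, replace the intended start with a stop codon and see whether substantial tagged protein persists. To test folding, disrupt the predicted hairpin with synonymous changes and see whether the order changes.

You may not need to delay, though, because 100%, 70%, 25% and 15% is already a good series. Flux control analysis needs measured activity, whichever codon produces it. First reassay in the actual labelling medium alongside wild type, since levels on glycerol may not carry over and your range should bracket native activity. Check intact masses of the tagged proteins too, as an altered N-terminus could change regulation. If those are satisfactory, go ahead and measure activity in every labelling culture.

If you need lower levels, set the GFP table aside, remove any alternative start and randomise the phosphofructokinase start codon with an NNN primer. Screen about 100 colonies by activity, as many may be inactive, then sequence, rebuild and retest those you want. If assays are limiting, rank ATG and its nine single-base variants instead. Use empty vector as your zero.

If you find mixed products, remove any alternative start, keep ATG and one fixed coding sequence, and vary the promoter. Screen eight to twelve versions by enzyme activity and keep the best-spaced four.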